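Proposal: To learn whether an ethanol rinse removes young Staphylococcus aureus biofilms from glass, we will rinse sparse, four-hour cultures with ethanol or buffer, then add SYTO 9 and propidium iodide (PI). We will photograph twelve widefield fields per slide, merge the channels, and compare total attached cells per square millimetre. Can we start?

Review: Counting by fluorescence after a harsh treatment can miss the hardest-hit cells, because they may stop giving a signal. Ruptured macrophages, for instance, drop out of whole-well readings of oxidant production, so the response looks too small.

Here, bacteria that have apparently lost their nucleic acids may escape PI while retaining a SYTO 9 rim, and so pass as live green dots. Not every laboratory finds this, but a survival estimate would be only an upper bound, with the green cells needing closer inspection.

Your outcome, however, is total attachment. A cell counts once whether it is red, solid green or green-rimmed, so mistaking its condition cannot change the answer. Go ahead with the merged widefield counts.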